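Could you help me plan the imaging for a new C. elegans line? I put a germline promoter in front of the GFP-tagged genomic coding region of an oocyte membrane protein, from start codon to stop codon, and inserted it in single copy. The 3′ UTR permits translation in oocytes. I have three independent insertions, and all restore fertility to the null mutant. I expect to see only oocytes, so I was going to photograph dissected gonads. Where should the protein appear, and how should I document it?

Expect oocyte signal, but be ready for intestinal signal too, and image intact worms. Your prediction uses only the promoter and translational control. A genomic coding region also brings introns, which can hold enhancers active elsewhere, even when the protein is known only from oocytes. Dissected gonads would hide that.

1. List every piece of native sequence in the construct, including each intron.

2. Scan both intron strands for sites of tissue-defining factors, especially the GATA factors that drive intestinal transcription. Chance gives about 2Lp matches, where L is total intron length and p is the probability of a match at one position given the base composition. Hits only tell you where to look.

3. Write down oocytes plus any candidate tissues as your prediction.

4. Image whole animals, including a long exposure, alongside age-matched untagged worms at identical settings. This is the step that matters most, because gut granules autofluoresce and real signal is easily dismissed. Subtract the controls' mean intestinal intensity and judge the remainder against their variation. An excess specific to the GFP channel that recurs across your insertions is probably real.

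5. If its source matters, look for transgene RNA in the intestine to separate local expression from imported protein. Then compare a version with mutated sites or synthetic introns at the same locus. If the signal persists, examine the promoter, UTRs and insertion site.

6. If you need expression in oocytes alone, consider rebuilding from cDNA with synthetic introns, and image that line too.

Intronic GATA sites are a plausible but unproven cause of such gut expression, and its frequency and strength are not established, so let your controls decide.

Restored fertility shows that the fusion works. Before saying it acts in oocytes, remove any extra expression and confirm that rescue persists. Any claim about the native gene in the gut requires examining the endogenous product.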